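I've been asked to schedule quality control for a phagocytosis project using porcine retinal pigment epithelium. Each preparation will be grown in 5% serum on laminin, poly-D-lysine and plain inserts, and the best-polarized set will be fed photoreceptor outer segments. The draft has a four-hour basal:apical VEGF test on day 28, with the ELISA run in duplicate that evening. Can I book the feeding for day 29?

That date holds only if the test picks the right set. It judges the cells by something that has left them, and the sets differ in what that something must travel through. If the path affects recovery, I'd be selecting paths while believing I was selecting cells.

My paths are two coatings and a plain membrane. Four-hour VEGF ratios can come out even or backwards on coated inserts whose cells are properly polarized. Perhaps the coating retains VEGF, or perhaps apical clearance is too slow to register; neither is demonstrated. Either way, I'd risk discarding good coated cultures from every preparation.

Selection should therefore rest on membrane marker localization, with VEGF as a side note, and that needs spare inserts and extra days. On day 28 I'll fix sister inserts and take them through sucrose, ending in 30% overnight. Day 29 is for 10 µm frozen cross-sections and BEST1 staining. On day 30 I'll image and rank by basolateral over apical fluorescence, each divided by its signal area, looking for values above one. I'll book the feeding for day 31.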